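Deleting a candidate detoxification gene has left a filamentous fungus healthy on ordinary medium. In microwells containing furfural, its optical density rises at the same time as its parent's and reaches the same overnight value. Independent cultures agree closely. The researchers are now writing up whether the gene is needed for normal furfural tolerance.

**1. Do the matching curves show that the gene is dispensable?**

No, they describe only early submerged growth at that dose. The same mutant may be plainly impaired on furfural agar. Few such cases are documented and their cause is uncertain, so this strain needs a direct check.

**2. What experiment would address the gap?**

Run agar and liquid together at zero, moderate and strong doses, chosen separately for each format using the parent. Inoculate both strains equally in independent triplicates. Track colony radius for days, allowing stalled spores to recover. Record germination, lag and subsequent extension individually, since one can change without the others.

**3. Suppose furfural leaves the parent with 60% of its untreated extension rate and the mutant with 30% of its own. What follows?**

The relative score is 0.30/0.60 = 0.5, where one would mean equal sensitivity. If that shortfall is repeatable and exceeds the parent's scatter, the mutant is sensitive despite its liquid curves. Restore the gene and look for rescue on agar.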